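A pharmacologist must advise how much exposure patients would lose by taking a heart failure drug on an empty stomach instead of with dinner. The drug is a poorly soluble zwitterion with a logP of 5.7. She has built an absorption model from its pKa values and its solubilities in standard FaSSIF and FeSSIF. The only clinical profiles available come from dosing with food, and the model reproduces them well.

**1. Can she rely on the model for a skipped dinner?**

She cannot yet. Fed absorption may be limited by permeability, in which case even wrong micelle:water partition coefficients will fit. Her media contain no fatty acid, and oleic acid can roughly halve fasted solubility for this kind of molecule. If fasted absorption is solubility-limited, patients could lose considerably more exposure than she predicts.

**2. What should she measure?**

She needs standard and supplemented versions of each medium. The fasted base contains 3 mM taurocholate and 0.75 mM phosphatidylcholine, and its supplement is 0.53 mg/mL oleic acid with 0.027 mg/mL cholesterol. The corresponding fed amounts are 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL. She should mix ethanolic stocks, evaporate them, and redisperse in phosphate buffer, or acetate for pH 5.

She should test fasted media at pH 6.5 and fed media at pH 5, 6.5 and 7, noting final pH. Lipids can lower fed solubility at one pH and raise it at another, so dilutions must accommodate fivefold changes either way. Spare vials are best spent on oleic acid alone or extra pH values. If bile-free blanks are unquantifiable, she should vary the assumed intrinsic solubility in the model.

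**3. How does she turn those measurements into advice?**

She fits S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), where S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B is bile salt molarity and W is 55.6 M. Because the equation ignores composition, the standard and supplemented pairs need separate fits, beginning with fasted pH 6.5 and fed pH 5. She inspects the residuals, particularly the fasted one, and uses the other pH values to locate failures.

She then simulates both meal states with both sets and reports both exposure losses, leaning towards the supplemented estimate. Evidence for that preference is limited, so it needs checking against fasted clinical exposure. Finally, she compares cell permeability in fasted and fed media at matched pH, below saturation. If extra micelles increase it, she considers driving absorption with total concentration.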